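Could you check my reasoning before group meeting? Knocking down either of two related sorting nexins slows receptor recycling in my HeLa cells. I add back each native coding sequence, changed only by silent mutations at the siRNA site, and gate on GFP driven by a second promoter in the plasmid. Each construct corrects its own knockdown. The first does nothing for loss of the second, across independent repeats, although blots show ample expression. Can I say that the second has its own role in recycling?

Go ahead and compare the failed rescue with both the unrescued knockdown and your control cells. If it stays with the knockdown while the matching construct restores recycling, your conclusion is supported.

A failed substitution needs another experiment when the replacement protein carries a tag. A fusion can keep enough activity for its usual job while lacking enough for its relative's, so correcting its own knockdown would not clear it. Your GFP comes from a separate promoter, however, and silent mutations leave the protein unchanged. You have already tested the untagged protein, and there is nothing to rebuild.

For the meeting, plot recycling for all conditions using the same GFP gate, showing each independent repeat and confidence intervals for the differences. Put the expression blots and both successful rescues beside that plot.

Then say that the first sorting nexin did not replace the second at the expression level tested, which supports a distinct role in recycling in these cells. The reverse substitution and other trafficking readouts would each need their own comparison.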